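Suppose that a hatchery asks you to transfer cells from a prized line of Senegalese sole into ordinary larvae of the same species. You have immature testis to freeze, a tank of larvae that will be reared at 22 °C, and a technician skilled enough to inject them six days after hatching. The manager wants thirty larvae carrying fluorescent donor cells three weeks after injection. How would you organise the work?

Most of you will want to use that technician's skill on day 6. But being able to inject a larva doesn't make it a good host. Wait until metamorphosis begins, about day 10 at this temperature, when the larvae measure around 5.2 mm. Roughly one in four will then carry labelled cells three weeks on, and they will survive about as well as uninjected siblings. On day 6 you get less than half that rate, and the same goes for day 16 or 20. We don't know exactly how wide the window is, so aim for the onset itself.

Now work backwards. At five larvae per positive wanted, you need about 150.

Freeze the testis ahead of time as fragments, which keep more cells intact than suspensions. Give 10–12 pieces of 1 mm³ 15 minutes at 4 °C in 500 µL L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. Use a programme that matches cooling 2 cm above liquid nitrogen, and bank enough to lose half the cells.

When the larvae are ready, thaw at 40 °C for 140 seconds. Digest for two hours at 22 °C in 1.5 mL PBS with 0.25% trypsin, 0.5% FBS and 200 units of DNase I. Stop with 500 µL L-15 containing 0.5% FBS, filter at 80 µm, wash twice at 400 g for 10 minutes at 15 °C, and label with PKH26.

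Give the larvae one minute in 75 mg/L MS-222 in seawater, then inject about 13 nL intraperitoneally through a 40–60 µm opening. Rear them at 20 °C with uninjected siblings alongside. At three weeks, fix in Carnoy's solution, divide those with abdominal label by those injected, and note survival separately.

So tell the manager that you want 150 larvae to inject, on the day they start to metamorphose.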